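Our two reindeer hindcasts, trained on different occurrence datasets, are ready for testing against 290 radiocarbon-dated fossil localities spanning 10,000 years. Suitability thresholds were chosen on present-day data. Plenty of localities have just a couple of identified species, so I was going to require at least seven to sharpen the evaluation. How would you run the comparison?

Compare the models within every cutoff, from all localities up to seven species, and see whether their ranking holds. Record counts and prevalence, stopping if either class dwindles.

Don't count on sharper discrimination. Rich localities, including those lacking reindeer, may lie mostly in predicted-suitable cells. Filtering then sheds correct absences and missed presences, which can reduce specificity, TSS and AUC while boosting sensitivity and precision. The evidence is slim, so check whether your rich localities are predicted suitable more often than poor ones, treating presences and absences separately. Declining AUC alone condemns neither model.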